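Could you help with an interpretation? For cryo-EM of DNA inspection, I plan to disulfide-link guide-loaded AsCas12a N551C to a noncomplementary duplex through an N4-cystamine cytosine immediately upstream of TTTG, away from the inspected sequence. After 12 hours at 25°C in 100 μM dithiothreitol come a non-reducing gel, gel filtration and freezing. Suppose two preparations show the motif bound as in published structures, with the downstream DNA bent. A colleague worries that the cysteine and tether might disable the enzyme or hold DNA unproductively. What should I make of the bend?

The colleague's concern has two parts. The first is that the substitution or linkage disables the enzyme. To undermine the bend, such damage would have to alter folding or the way DNA is first engaged, since inspection precedes cleavage. A TTTG motif seated as in published structures is direct evidence that this machinery is intact. The modified cytosine also lies outside both the motif and the inspected sequence, and its linker projects into the major groove while allowing base pairing.

The second is that the tether forces an unproductive shape. A tether raises local DNA concentration, which is how a fleeting complex with a noncomplementary duplex becomes visible. To create the bend, however, it would have to exert force on the downstream DNA. A single flexible link upstream is poorly placed to do that, because the correctly bound motif lies between them, and substantial strain should disturb that register or relax through the linker. The long incubation in dilute dithiothreitol also permits disulfide exchange, favouring unstrained linkages. Contacts between the protein and downstream duplex are a much likelier cause.

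The bend is therefore best read as a real feature of PAM-bound Cas12a inspecting DNA, arising without guide complementarity and plausibly helping to expose the first bases for pairing. The structure does not establish how often or how long untethered complexes adopt that shape. Cleavage of a matching duplex tethered in the same way would answer the activity question directly, but nothing described suggests that the bend is an artefact.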